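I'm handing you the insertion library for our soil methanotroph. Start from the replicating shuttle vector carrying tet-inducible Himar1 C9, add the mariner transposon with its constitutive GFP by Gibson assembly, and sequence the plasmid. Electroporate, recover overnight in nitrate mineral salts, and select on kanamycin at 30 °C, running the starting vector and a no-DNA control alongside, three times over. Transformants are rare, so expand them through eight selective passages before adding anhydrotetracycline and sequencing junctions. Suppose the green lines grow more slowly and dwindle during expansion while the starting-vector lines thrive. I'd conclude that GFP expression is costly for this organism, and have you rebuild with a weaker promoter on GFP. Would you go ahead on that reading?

Consider what a transformant carries through those eight passages. With the starting vector, it has a hyperactive transposase gene but no transposon to move. In a green line, it has GFP and also the inverted repeats that the transposase cuts. We have therefore changed two things in one comparison.

Electroporation injury, kanamycin and methane supply could all slow growth, but both sets of lines face them, and the starting-vector lines thrive. Sequencing makes an assembly error unlikely, while the no-DNA control checks for spontaneous resistance. GFP burden remains possible, although nothing here singles it out.

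What matters is whether the cell really waits for anhydrotetracycline. Tet repression can be leaky, especially outside the host for which it was tuned, and a replicating plasmid supplies both enzyme and substrate for many generations. A little C9 could be nearly harmless in the control yet repeatedly cut the green plasmid. Excision leaves a double-strand break, which can cost the cell its plasmid and any backbone resistance, while insertion and further hopping can damage the chromosome. We would see green lines slowing and dwindling even if GFP cost nothing. A weaker GFP promoter would leave that untouched, and the survivors could be dominated by early insertions or broken transposases, spoiling the library before induction.

I would hold off on that reading and the promoter rebuild. I am confident the comparison is confounded, and moderately confident that premature transposition is the larger risk. We should first test uninduced early and late passages for chromosomal junctions and empty donor sites, and second passage the same green construct with a catalytically dead transposase. If that line stays equally green and thrives, we need tighter transposase control. If it still dwindles and we find no early hopping, GFP cost becomes a reasonable explanation.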